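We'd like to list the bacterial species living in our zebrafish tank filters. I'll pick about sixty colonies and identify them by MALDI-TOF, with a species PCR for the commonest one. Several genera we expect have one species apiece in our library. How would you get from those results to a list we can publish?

Sequence before naming species in those genera. In *Streptobacillus*, a sister species can score as the library's lone entry and pass supposedly specific PCRs. Labs' findings are mixed, and whether this extends to your genera is unsettled, so check several high scorers against a confirmed control first.

Compare almost the entire 16S gene with type strains, avoiding 97–98% cutoffs, which can lump species. Then build a tree from suitable housekeeping genes, as *groEL*, *recA* and *gyrB* are used in *Streptobacillus*. Publish species names where both agree, and list the rest as "sp."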